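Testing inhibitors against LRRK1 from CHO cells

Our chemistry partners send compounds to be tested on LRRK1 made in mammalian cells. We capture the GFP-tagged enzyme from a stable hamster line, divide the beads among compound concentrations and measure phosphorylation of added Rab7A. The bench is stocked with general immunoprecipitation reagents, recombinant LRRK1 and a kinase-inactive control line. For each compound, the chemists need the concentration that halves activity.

Each inhibition curve is built from the activity that remains on the beads after lysis and washing. Ordinary 1% Triton X-100 buffer recovers LRRK1 well but leaves it sluggish, so there is little signal to inhibit.

1. **Use 0.3% (w/v) CHAPS for lysis.** This choice matters most, because it keeps the enzyme nearer recombinant activity. Digitonin at 1% also works but costs more. Do not assume that other detergents will do.
2. **Protect the protein and its phosphorylation.** Dissolve the CHAPS in 50 mM HEPES pH 7.4, 150 mM NaCl, 270 mM sucrose, 50 mM NaF, 10 mM β-glycerophosphate and 5 mM sodium pyrophosphate. Immediately before harvest, add 1 mM sodium orthovanadate, 1 µg/mL microcystin-LR and EDTA-free protease inhibitors.
3. **Work cold to limit degradation.** Allow 0.5 mL per 10 cm dish and 10–20 minutes on ice. Centrifuge at 20,000 × g for 10 minutes at 4 °C, then rotate each 1 mg of lysate with 10 µL of nanobody beads for two hours.
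4. **Remove contaminants without introducing Triton.** Rinse twice with HEPES containing 500 mM NaCl, once with 150 mM NaCl and once with kinase buffer.
5. **Keep reactions identical so that doses are comparable.** Add compound or vehicle, followed by 1 µM Rab7A, 1 mM ATP and 10 mM magnesium acetate. Stop after 30 minutes at 30 °C and blot.
6. **Correct for uneven bead portions.** Calculate (phospho-Ser72 Rab7A / total Rab7A) / LRRK1 signal, subtract the inactive control, and fit the curve relative to vehicle.
7. **Validate the line before testing compounds.** The detergent effect is only lightly documented, so compare matched CHAPS and Triton preparations with recombinant enzyme.
8. **Choose again for cellular follow-up.** Triton suits direct phospho-Rab7A blots from treated cells. CHAPS and digitonin roughly halve Rab7A extraction, which could mimic inhibition if raw bands were compared across buffers.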